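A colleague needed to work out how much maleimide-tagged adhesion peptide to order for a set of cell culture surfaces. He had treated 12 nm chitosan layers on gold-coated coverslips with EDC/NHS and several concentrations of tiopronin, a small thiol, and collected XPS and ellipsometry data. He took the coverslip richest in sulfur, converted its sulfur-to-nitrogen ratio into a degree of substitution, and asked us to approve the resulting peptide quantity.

Sizing the order from sulfur-to-nitrogen is routine, but it assumes that the sulfur belongs to the chitosan. Concentrated thiol can apparently strip such a thin layer and occupy the gold, so his best coverslip may hold the least polymer. EDC adducts also inflate nitrogen.

Before ordering, he should compare each dry thickness with a buffer-only coverslip and quantify XPS with Au 4f included. Samples that have thinned and show more gold must be discarded, even without a 162 eV thiolate peak, because that peak emerges only after damage starts. Any sample with thiolate also fails. Subtracting thiolate will not salvage a degree of substitution, since the remaining sulfur need not be on chitosan.

For the survivors, he should calculate total sulfur × the 164 eV area fraction and adopt the lowest concentration where it plateaus. After confirming that this coating withstands culture conditions, he can base the order on it. Sulfur may be near the detection limit, and the 164 eV signal includes disulfides that maleimide cannot use, so a small peptide coupling should precede the purchase.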